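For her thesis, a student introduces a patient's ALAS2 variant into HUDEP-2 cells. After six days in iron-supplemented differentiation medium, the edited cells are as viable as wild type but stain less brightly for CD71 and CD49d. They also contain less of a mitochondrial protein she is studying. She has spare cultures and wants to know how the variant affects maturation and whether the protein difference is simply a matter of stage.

**1. Do two reduced markers establish that the edited cells are further along?**

No. That reading was calibrated on normal differentiation. Heme-deficient, iron-loaded cells can show reductions in both while being less mature. Because one disturbance may affect both, CD49d provides no independent confirmation. This is documented only narrowly, so she must check her own variant.

**2. What should decide the direction?**

She should count erythroblast stages on blinded May-Grünwald-Giemsa cytospins, emphasizing cell size and nuclear condensation because poor hemoglobinization distorts color. Fewer late forms would indicate impaired maturation despite the flow result. She should then repeat differentiation with 1 mM 5-aminolevulinic acid, which bypasses ALAS2. Recovery of heme and late forms, with fewer ring sideroblasts on Prussian blue, would point to heme deficiency as the cause.

**3. If the edited cells lag, how should she compare the protein?**

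She should lyse wild type earlier, around day 4.5, after confirming that it looks no more mature than the day 6 mutant. Sorting by CD71 or CD49d could pair unlike stages. If the protein is still lower in the mutant, delay alone is an unlikely explanation.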